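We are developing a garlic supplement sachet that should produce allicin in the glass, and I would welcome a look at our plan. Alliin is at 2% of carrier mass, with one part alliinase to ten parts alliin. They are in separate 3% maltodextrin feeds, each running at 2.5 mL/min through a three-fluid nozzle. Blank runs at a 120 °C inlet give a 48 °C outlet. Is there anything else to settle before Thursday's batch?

Most people would first send alliinase down the inner channel to keep it from the hot air. Expect that to cost a fifth or more of your allicin. Feed alliin inside and alliinase outside instead.

At your temperatures, maltodextrin already protects the enzyme well. What you must prevent is allicin forming in flight. The likely route, though it has not been seen directly, is that alliin diffuses inward and meets enzyme in the still-liquid core. Enzyme fed outside is immobilized sooner. Confirm that your sachets yield as much as equivalent ingredients dried individually and then mixed.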